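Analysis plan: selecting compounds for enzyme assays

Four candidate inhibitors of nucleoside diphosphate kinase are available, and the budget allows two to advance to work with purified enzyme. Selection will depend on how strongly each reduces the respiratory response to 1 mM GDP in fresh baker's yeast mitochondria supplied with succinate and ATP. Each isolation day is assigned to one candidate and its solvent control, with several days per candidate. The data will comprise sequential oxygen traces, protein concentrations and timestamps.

Rankings will use only traces collected after the GDP response has stabilized. A preparation's first increment can be roughly five times those that follow, which then remain similar for hours. Including it among three controls could give an inactive candidate more than 50% apparent inhibition and displace a real inhibitor. Counterbalancing within a day cannot distribute a value that occurs once.

Each day will open with an untreated GDP trace, tabulated separately. Solvent traces will begin 15–30 minutes later and continue until two successive increments agree within a tolerance set beforehand from routine repeatability. Balanced solvent and candidate traces will follow, replicated according to plateau scatter, and a final solvent trace must meet the same tolerance.

The increment is the post-GDP rate minus that trace's baseline. Daily inhibition is one minus the ratio of mean candidate to mean solvent increments in the balanced block. The two candidates with the highest mean inhibition across isolations will advance.

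Days failing either stability check will be repeated. A fixed wait will not replace these checks, because the single-laboratory evidence does not distinguish elapsed time from run order.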